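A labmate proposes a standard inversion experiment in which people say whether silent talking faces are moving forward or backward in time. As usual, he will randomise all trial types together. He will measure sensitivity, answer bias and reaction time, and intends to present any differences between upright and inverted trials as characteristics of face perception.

His sensitivity claim is safe, but the extra "forward" answers and slightly faster responses to upright faces in mixed trials aren't evident in blocks. He should add single-orientation blocks in counterbalanced order, matching participant pool, clips, trial counts and exclusions, then test the design-by-orientation interaction.

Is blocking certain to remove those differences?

No. Small ones may remain, and practice or who is tested could be responsible instead of mixing. The comparison tests whether they shrink, so he should run it before crediting bias or speed to face perception.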